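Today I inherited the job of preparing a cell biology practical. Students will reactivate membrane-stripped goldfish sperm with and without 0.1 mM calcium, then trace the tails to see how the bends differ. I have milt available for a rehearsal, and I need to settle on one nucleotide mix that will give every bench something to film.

My first instinct is to add ATP until the EGTA sample looks impressively fast. But in zebrafish, that speed costs beating cells, and 150–200 µM can leave calcium samples completely still. I cannot assume goldfish share that limit, so my rehearsal will cover 50, 100, 150 and 200 µM in both solutions, always with 50 µM ADP for more consistent frequencies. I will count moving and motionless tails, then give everyone the concentration that keeps the greatest share beating steadily in calcium. Students can trace a slow tail perfectly well.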